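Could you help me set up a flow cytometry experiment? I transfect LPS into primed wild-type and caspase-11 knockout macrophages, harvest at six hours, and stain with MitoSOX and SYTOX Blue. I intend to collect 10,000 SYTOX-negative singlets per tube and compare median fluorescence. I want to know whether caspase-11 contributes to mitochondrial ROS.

Your medians will come from cells that survive harvesting and pass your gate. Responding wild-type cells either burst or admit SYTOX through GSDMD pores, so you would mostly compare wild-type nonresponders with knockouts.

Run both genotypes, stimulated and unstimulated, with and without 5 mM glycine. It holds off rupture while the pores stay active. Add it an hour before transfection and keep it in every solution through acquisition.

Before harvesting, measure supernatant LDH as 100 × (sample − unstimulated)/(fully lysed − unstimulated). Glycine should lower wild-type release to roughly the knockout value. Otherwise, harvest sooner or transfect less LPS.

Stain with 2 µM MitoSOX for 30 minutes at 37°C and include SYTOX-positive cells. Divide background-subtracted medians by their matching unstimulated controls, then test the genotype-by-glycine interaction across independent experiments. A wild-type excess appearing with glycine supports a caspase-11 contribution that lysis had hidden.

Protection is not established for your trigger and handling, so check that cell recovery is comparable. Also image an aliquot, since the cytometer would count nuclear MitoSOX as signal.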